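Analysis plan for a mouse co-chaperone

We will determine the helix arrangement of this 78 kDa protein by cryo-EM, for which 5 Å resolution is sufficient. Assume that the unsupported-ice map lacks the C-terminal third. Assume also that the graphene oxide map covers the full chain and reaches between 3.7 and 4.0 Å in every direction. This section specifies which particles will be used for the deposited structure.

The final reconstruction will use the graphene oxide particles alone.

A truncated unsupported dataset deserves further sorting when the supported map is smeared for lack of views. That happens with kinesin-binding protein, where removing the major partial classes and classifying again in 2D uncovers intact particles that fill the gaps. Here, the supported map is complete and exceeds the 5 Å requirement along every axis. Even if the unsupported stack contained intact molecules, there would be no gap for them to fill, whatever the reason for its absent density.

We will therefore follow standard processing. After routine removal of junk classes, we will refine independent half-sets and report global resolution at a Fourier shell correlation of 0.143, together with directional and local resolution. The unsupported images will be archived, and their shorter map will be described without assigning a cause. No tilted collection is needed.

We will build the helices into the graphene oxide map, validate their fit and deposit the model with both half-maps.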